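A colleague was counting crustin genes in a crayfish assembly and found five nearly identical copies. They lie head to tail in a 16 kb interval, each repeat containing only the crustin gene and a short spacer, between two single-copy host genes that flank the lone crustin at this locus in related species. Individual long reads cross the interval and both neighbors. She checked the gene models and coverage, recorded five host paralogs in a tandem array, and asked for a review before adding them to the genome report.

Her reading is sound. Near-identical genes can inflate a host family when they are passengers in a large DNA virus integrated many times. In that case, the similarity continues beyond the gene into a much larger unit that also encodes viral proteins, and the gene count tracks the number of units. Good gene models and normal coverage would not exclude that explanation.

Here, however, the repeated unit is already known. It is about 3 kb long, contains only a crustin gene, and sits at the family's conserved position between ordinary host genes. Nothing links it to a larger element, so there is no reason to reconstruct a virus. The review follows the usual steps.

1. Confirm that reads anchored in both neighboring genes contain five units. This establishes the count on a single DNA molecule and excludes alternative haplotypes accidentally assembled end to end.

2. Sort those reads by haplotype where variants allow. If the two chromosomes carry different numbers of units, report both numbers without adding them together.

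3. Compare depth across the whole array with nearby single-copy sequence, counting each read once and retaining reads that fit several units. A clear excess would suggest collapsed copies, while a deficit would suggest too many assembled copies or a shorter second allele.

4. Check each model for splice sites, an intact reading frame and the conserved cysteines. List any disrupted copy as a possible pseudogene.

5. Build a gene tree with the crustins of related species and compare it with the species tree to place the expansion. Be cautious about its age, because gene conversion can keep old tandem copies looking young.

She has already covered the models and depth. Provided the remaining routine checks agree, her entry should go into the report as written, with five host paralogs produced by tandem duplication.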